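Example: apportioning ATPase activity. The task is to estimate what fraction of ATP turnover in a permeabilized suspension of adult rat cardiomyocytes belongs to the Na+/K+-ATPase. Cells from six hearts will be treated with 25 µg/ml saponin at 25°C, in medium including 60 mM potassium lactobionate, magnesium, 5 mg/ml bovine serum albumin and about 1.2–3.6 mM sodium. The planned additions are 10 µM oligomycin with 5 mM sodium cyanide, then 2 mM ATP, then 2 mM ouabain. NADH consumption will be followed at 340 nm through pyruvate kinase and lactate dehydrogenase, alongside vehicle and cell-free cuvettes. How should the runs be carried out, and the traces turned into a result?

The rat α1 pump is ouabain-resistant, with half-inhibition at roughly 50–100 µM, and potassium weakens binding further. However, 2 mM is 20–40 times that value. Even a threefold loss of affinity leaves about 90% inhibition, so a true share of 10% would read about 9%. That is adequate for this estimate.

Run stirred cuvettes at 25°C with phosphoenolpyruvate, NADH and excess coupling enzymes. Record a baseline after oligomycin and cyanide, add ATP and obtain a linear slope, then add ouabain and wait for a new steady slope, making sure NADH remains. Give parallel cuvettes vehicle at the same time.

Subtract cell-free and pre-ATP drift, and convert slopes using 6.22 mM⁻¹ cm⁻¹, with one NADH per ATP. The pump's fraction is (rate before ouabain − rate after)/rate before, less the fractional fall with vehicle. Average replicates within each heart and report the mean and interval for six hearts. The result describes turnover at this subsaturating sodium level, about 6–9 mM including the cyanide, plus any from other reagent salts.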